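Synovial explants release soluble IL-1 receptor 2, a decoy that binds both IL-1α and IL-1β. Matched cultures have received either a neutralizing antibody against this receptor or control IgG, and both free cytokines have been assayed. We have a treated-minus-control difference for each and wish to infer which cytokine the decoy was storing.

Let B be a cytokine's bound pool and f the fraction the antibody releases. Neglecting turnover, the difference is Δ ≈ fB. Comparing differences therefore compares pools only if f is equal, which overlapping binding sites do not guarantee. When f is zero, every B gives Δ ≈ 0.

Hence f needs its own measurement. Bind each cytokine separately to plated receptor, then incubate with antibody or isotype at constant cytokine concentration. Wash and measure retained cytokine. Background-corrected, unsaturated signal S tracks what remains, so f ≈ 1 − S(antibody)/S(isotype). Without demonstrated release, a zero difference leaves B undetermined.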